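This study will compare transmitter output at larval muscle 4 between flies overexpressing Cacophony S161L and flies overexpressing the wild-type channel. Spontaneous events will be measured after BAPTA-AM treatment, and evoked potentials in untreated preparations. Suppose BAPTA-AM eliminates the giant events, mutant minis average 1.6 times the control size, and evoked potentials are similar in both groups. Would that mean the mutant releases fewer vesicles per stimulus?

That result would not establish reduced release. These minis can remain enlarged after chelation and may contain several vesicles, so dividing by their mean could create a false deficit.

In a few untreated preparations per genotype, we will lower calcium to 0.1–0.14 mM until most stimuli fail, then measure the first evoked peak above the failures. If it is normal and below the mean mini, we will try it as the denominator, an unproven but workable substitution, correcting for nonlinear summation. We will accept the ordinary ratio if the peak matches the enlarged minis.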